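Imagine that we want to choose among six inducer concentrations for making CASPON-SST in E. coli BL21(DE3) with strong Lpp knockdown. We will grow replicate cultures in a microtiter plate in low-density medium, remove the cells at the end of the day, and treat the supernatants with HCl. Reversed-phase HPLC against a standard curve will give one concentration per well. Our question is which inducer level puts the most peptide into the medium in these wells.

These are microtiter cultures in low-density medium, and that settles the choice of assay. Acid treatment followed by HPLC often misses nearly all extracellular CASPON-SST when cells with strong Lpp knockdown are grown in stirred-tank fed-batch culture. There you would quantify untreated supernatant on a gel. Under our plate conditions, however, HPLC matches the gel for this peptide, even with strong knockdown. So we go ahead as planned. Convert the peak areas to concentrations, average the replicates, and choose the inducer level with the highest titer.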